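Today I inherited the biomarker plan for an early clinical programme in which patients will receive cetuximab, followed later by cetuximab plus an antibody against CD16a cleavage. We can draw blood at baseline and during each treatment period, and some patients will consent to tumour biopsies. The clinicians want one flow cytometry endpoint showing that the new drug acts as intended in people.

I should nominate CD16a on circulating NK cells and keep the biopsies exploratory. Biopsies tempt me because killing happens there. However, in mice an effective combination can leave tumour NK cells and macrophages with less CD16a, while preventing its cetuximab-induced loss from blood NK cells. Altered synthesis or internalisation is the probable reason. A dim biopsy therefore couldn't tell me that the drug had failed.

I'll have anticoagulated blood lysed and stained promptly in the cold, with a CD16 clone we've shown doesn't compete with the drug. I'll gate live CD45⁺CD3⁻CD56⁺ singlets, exclude myeloid cells and keep CD16 out of the NK definition. With a fluorescence-minus-one threshold, my endpoint is 100 × CD16a⁺ NK cells / all NK cells.

I need to see a fall from baseline on cetuximab before recovery on the combination can count as rescue. I'm extrapolating from limited mouse evidence, so I'll check both changes in early samples before fixing acceptance limits. If they're ambiguous, I'll stimulate NK cells with PMA and check that the drug preserves surface CD16a and reduces soluble CD16a.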